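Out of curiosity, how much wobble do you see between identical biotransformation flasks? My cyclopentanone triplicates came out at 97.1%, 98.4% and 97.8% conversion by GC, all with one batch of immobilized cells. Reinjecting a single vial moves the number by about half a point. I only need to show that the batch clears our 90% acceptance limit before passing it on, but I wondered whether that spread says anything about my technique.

A spread of one to a few percentage points is ordinary for replicate flasks of immobilized cells, so yours is tight and suggests nothing wrong with your technique. Your mean is 97.8% with a standard deviation of about 0.65 points. Since reinjection alone moves the result by about half a point, the GC could account for much of that, with small differences in bead loading or sampling supplying the rest.

Flasks do tend to agree best near full conversion, because the slower ones have had time to catch up, so expect more scatter if you ever sample halfway through to compare rates.

Your lowest flask is about seven points above the 90% limit, so there is no need to repeat anything. Record the three values with the mean, standard deviation and reaction time, and pass the batch on.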